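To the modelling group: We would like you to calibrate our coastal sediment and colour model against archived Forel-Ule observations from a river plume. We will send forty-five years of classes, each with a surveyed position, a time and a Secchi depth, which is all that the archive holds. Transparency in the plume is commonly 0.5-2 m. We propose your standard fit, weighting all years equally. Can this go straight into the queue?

Reply: Tidal mismatch is what people generally fear in a plume, but your times let us pair each observation with the right tide. Our concern is that the model can output any class, whereas we can't tell whether every observer could. Fitting to measurements that were cut off at an upper bound penalises a model for correctly predicting values beyond it.

If brown plume water was once logged as green, the fit would weaken the effect of sediment on colour. The residuals would then suggest a browning over time that the model seemed unable to explain.

Older surveys may have used the Forel set, classes 1-11, without its Ule companion, classes 12-21, and left no note of it. Please therefore send a yearly table for samples with Secchi depths of about 2 m or less, giving the total and the numbers of blanks, 11s and classes from 12 upwards. Where full-scale years lead us to expect many high classes and hardly any appear, we will treat the period as probably capped. We will omit all of its colour readings, offshore ones included, so as not to favour clear water, and queue the fit on the years with consistent Ule use.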